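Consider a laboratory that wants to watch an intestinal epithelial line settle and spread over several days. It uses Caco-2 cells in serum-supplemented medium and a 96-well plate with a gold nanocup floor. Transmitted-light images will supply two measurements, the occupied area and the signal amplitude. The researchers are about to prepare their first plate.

Coat the gold with 100 µg/mL polyethyleneimine (PEI) and seed 20,000 cells per well.

Question 1. Why not use bare gold and fewer cells?

Only material near the metal registers, so weak attachment means weak signal. PEI attracts and spreads Caco-2 cells, typically more effectively than serum alone, poly-L-lysine or collagen IV. Expect sparse signals from 5,000–10,000 cells and stable ones from 20,000.

Question 2. How is the run performed?

Incubate every well, blanks included, with 50 µL of sterile PEI solution for two hours at 37°C. Remove toxic unbound polymer with two sterile water rinses. Equilibrate with warm medium, record the baseline, and replace the medium with 100 µL of cell suspension. Acquire images at 15-minute intervals for 72 hours. Using the channel that responds best to sucrose, calculate pixel intensity minus mean cell-free background.

Question 3. What needs verifying?

Findings differ among labs, so measure the benefit against uncoated wells and try other densities. Confirm flat blanks and stain at the plateau. Even complete coverage does not prove that tight junctions have formed.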